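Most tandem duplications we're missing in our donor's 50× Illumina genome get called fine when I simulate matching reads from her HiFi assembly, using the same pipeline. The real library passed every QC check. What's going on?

My best bet is that the real library has few correctly sequenced reads across those junctions. Your simulation suggests that short reads can distinguish them, so repeat identity is unlikely to be the obstacle. Simulators usually sample evenly with generic errors, whereas real Illumina data lose coverage and accuracy in GC extremes, homopolymers and simple repeats. Genome-wide QC barely registers such local losses.

Take twenty missed and twenty detected duplications, choose junction-specific 31-mers from the assembly where possible, and count them in the raw and simulated FASTQs, in both orientations. Also map the reads to the assembled duplication alleles and count error-free junction crossings, since noisy reads and other repeat copies can make depth look normal. That helps separate three causes:

1. If real hits or error-free crossings are scarce (under about five) but HiFi support is solid, suspect dropout or sequencing errors. Look for local dips in depth or base quality. A PCR-free library helps with amplification bias, but extra depth rarely fixes severe dropout.

2. If both are plentiful, the simulation is probably too generous. Match the real insert sizes, read lengths and quality profile, and check that you simulated 25× per haplotype. Then see whether trimming or caller filters removed the real evidence.

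3. If real hits and HiFi support are both weak, suspect assembly errors or mosaicism, especially with cultured cells. Exclude those sites from your truth set.

If it's still unclear, run junction PCR and Sanger sequencing on a few, using the DNA that went into the Illumina library. Finding the junctions there points to loss or errors during preparation or sequencing. Meanwhile, treat simulated recall as an upper bound.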